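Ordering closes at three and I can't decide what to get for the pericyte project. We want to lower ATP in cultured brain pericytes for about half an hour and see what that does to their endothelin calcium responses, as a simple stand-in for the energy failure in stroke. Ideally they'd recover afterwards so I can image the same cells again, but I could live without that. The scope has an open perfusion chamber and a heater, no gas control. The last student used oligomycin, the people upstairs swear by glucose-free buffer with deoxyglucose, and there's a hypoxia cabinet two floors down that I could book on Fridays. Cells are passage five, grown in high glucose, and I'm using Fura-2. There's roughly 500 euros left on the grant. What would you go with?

I'd go with glucose-free buffer containing 10 mM 2-deoxyglucose plus 5 mM sodium azide. Cells grown in high glucose can often ride out oligomycin, while deoxyglucose alone leaves respiration running, so you want to block both pathways. Azide also works in an open chamber and washes out.

Order 5 g of deoxyglucose, a small bottle of azide and a small luciferase ATP kit, which should fit your budget. Check that you have enough endothelin too.

Record five minutes of baseline in HEPES saline at 37 °C, perfuse the inhibitors for 30 minutes without glucose or pyruvate, then add about 10 nM endothelin-1 with them still present. Match the osmolarity in your controls. First measure ATP in spare wells at 0, 10 and 30 minutes and after washout, aiming for a fall of roughly 70 to 90 percent. If cells bleb or detach, reduce azide to 1 or 2 mM or shorten the exposure.

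For recovery, return to 10 mM glucose plus 1 mM pyruvate for 30 to 60 minutes. Expect it to be partial, because phosphorylated deoxyglucose stays trapped. You can follow the same cells throughout, but give endothelin only once per coverslip, since it barely washes off and desensitizes the response. That means separate control, depleted and recovered coverslips.

If recovery becomes the priority, try azide in glucose-free buffer without deoxyglucose. If you can't get azide, substitute 1 µM of the leftover oligomycin, accepting that it's effectively irreversible. Oligomycin can also suppress smooth muscle calcium oscillations by raising reactive oxygen species (ROS). Pericytes may differ, so if you use it and responses fall, measure ROS and test for rescue with 10 µM MitoTEMPO before blaming ATP. I'd skip the cabinet, as the cells would reoxygenate on the stairs.

Run one coverslip without Fura-2, because metabolic inhibition changes NADH fluorescence at the same wavelengths, and report resting calcium separately, as it may rise before endothelin. Azide is very toxic, so keep it away from acid and bleach and collect the outflow as hazardous waste.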